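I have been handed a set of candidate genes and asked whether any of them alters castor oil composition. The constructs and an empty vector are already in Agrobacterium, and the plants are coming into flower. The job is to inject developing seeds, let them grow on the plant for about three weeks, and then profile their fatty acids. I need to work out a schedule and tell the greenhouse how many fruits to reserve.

Above all, I must schedule injection for about 40 days after pollination. My instinct is to get in ahead of the oil, but seeds injected at 20–30 days almost never last another 20, possibly because their endosperm is still dividing. By day 50 they are tougher, but synthesis is winding down. Day 40 catches the fastest synthesis with tolerable losses.

Tolerable still means losing 50–60%, even with dilute bacteria and venting. I will reserve fruits using this rule: number injected = number needed ÷ (survival fraction × fraction of survivors expressing). Ten usable fruits at 40% survival means at least 25 per construct, or 50 if only half the survivors express.

I will tag flowers at pollination. Because cultivar and temperature shift development, I will cut open spares to check for well-defined endosperm that is accumulating oil and has not begun drying. The timing has little independent confirmation, so if I am unsure I will try 35, 40 and 45 days, follow each to harvest, and keep the earliest that yields enough expressing seeds.

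For the inoculum, I will grow the bacteria to an optical density of 0.2, pellet them, and resuspend in an equal volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone. I will push a 0.33 mm needle through the attached fruit's wall into the endosperm, make a second hole in the seed to let pressure escape, and deliver about 300 µL. These settings are workable but not proven best, and I cannot assume a gentler hand would save younger seeds.

I will log abortion periodically, without trusting a good first week, and harvest 20 days after injection. Then I will confirm expression and compare fatty acids against empty-vector seeds injected at the same age. Oil already present will dilute any shift. Finally, I will compare abortion between groups, since uneven survival could bias the result.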